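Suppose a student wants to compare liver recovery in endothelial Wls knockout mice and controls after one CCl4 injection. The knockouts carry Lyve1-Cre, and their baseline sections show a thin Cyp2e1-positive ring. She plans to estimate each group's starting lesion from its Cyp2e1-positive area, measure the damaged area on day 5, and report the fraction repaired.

Let I be the initial lesion and r the fraction repaired. The damage remaining is D = I × (1 − r), which gives r = 1 − D/I.

Everything therefore depends on I. Cyp2e1 activates CCl4, but staining does not guarantee death: even normal livers spare their outermost positive layers. After endothelial Wls deletion, I can be undetectable despite the ring. D is then also near zero, and substituting stained area for I yields apparently perfect repair when r is really undefined.

No universal correction exists, because other zonation mutants have reduced or unchanged injury. Thus I must be measured in each genotype, and it must be substantial and comparable between groups.

That requires normal zonation at dosing. She should use Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls, giving CCl4 first and three daily tamoxifen doses afterwards. She should verify matching day 2 ALT/AST rises, supported by histology, and then judge recovery against each genotype without CCl4.

Evidence for the protection is sparse, so a pilot with earlier bleeding should check for transient injury.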